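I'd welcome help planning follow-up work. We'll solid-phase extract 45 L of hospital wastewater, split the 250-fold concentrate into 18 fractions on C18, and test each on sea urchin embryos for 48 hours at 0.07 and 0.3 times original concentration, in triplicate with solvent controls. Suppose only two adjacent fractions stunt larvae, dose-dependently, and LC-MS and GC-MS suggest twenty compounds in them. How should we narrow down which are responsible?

Before chasing twenty names, let's ask whether we could have introduced the toxicity. Solvent controls don't capture cartridge leachates or column carryover. However, we dilute the concentrate roughly 800-fold and 3,600-fold, and sixteen inactive fractions argue against general contamination. A potent contaminant eluting in that one window is possible but less likely than a wastewater chemical. A fractionated procedural blank would check this and remove background peaks from our list.

Next, the two fractions may share one toxicant split across their boundary, or contain several contributors, including something neither instrument identified. We therefore need to account for the amount of activity, since peak size alone says little about potency.

We should pool the two fractions, separate them on a column with different selectivity, such as aminopropyl, and retest the subfractions alongside their recombined mixture. We then prioritise compounds whose abundance tracks the stunting, confirm their retention times and spectra with authentic standards, and quantify them. Finally, we test those standards singly and together at concentrations spanning those in the active wells. If the mixture reproduces the fractions' dose response, omitting one compound at a time identifies the main contributors. If it falls short, we search the active subfractions for what we missed.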